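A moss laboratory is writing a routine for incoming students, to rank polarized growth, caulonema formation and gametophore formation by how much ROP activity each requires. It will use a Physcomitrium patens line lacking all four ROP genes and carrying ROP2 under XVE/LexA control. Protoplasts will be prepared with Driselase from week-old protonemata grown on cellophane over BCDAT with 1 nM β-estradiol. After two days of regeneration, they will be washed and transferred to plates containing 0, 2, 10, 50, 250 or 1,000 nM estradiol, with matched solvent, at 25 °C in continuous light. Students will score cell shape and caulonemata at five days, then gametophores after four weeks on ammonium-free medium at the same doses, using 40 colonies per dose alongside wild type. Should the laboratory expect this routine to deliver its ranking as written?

To get a ranking, I need the three processes to appear at different doses. Estradiol is only a proxy for ROP activity, but an ordering requires just that activity rise with dose, so a nonlinear response doesn't trouble me. Forty colonies per dose should reveal clear transitions, and wild type with matched solvent covers effects of the treatment itself.

Could carryover spoil the early scores? Some ROP2 may persist after washing and support initial outgrowth, but the preculture dose is low, turnover and growth should dilute the protein, and the zero plates would expose residual rescue. Gametophores are scored later and on different medium, which limits the ranking to these assay conditions without making it useless.

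The preculture tells me something more, though. Moss without ROP function loses tip growth and forms clumps of round cells, yet this line is to supply protonemata on 1 nM estradiol. If it grows as described, 1 nM already supports polarized growth. The lowest nonzero test dose is twice that, so the series jumps over the range in which at least one process switches on.

Could it still separate the other two? Yes, if caulonemata and gametophores both need more than 2 nM and fall in different intervals. Nothing given establishes that, and with filaments already forming at 1 nM, I see a substantial risk that either or both also appear at 2 nM. Students would then record ties that neither more colonies nor the higher doses could resolve.

I would not count on the routine as written. I am confident it starts too high to locate the polarity threshold, though unsure where the other thresholds lie. Before handing it over, I would pilot a lower series through the full four weeks, such as 0, 0.01, 0.03, 0.1, 0.3, 1, 3, 10 and 100 nM, and set the students' doses around the transitions it reveals.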